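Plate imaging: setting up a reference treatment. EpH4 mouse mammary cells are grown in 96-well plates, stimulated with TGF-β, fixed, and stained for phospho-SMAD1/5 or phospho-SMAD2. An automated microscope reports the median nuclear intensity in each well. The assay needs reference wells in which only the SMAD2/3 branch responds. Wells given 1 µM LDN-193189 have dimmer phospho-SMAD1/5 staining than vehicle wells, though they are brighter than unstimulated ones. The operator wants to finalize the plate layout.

The usual choice is to accept LDN-193189 alone as the reference and dismiss the remaining fluorescence as background, but that discards real signal. At 1 µM, the drug stops BMP-driven SMAD1/5 phosphorylation and only reduces the phosphorylation driven by TGF-β. Lingering staining does not establish that the stock has spoiled or that ACVR1 is uninvolved.

The cause is uncertain. ACVR1 may go on recruiting SMAD1/5 while inhibited, allowing neighboring TGFBR1 to phosphorylate it slowly. The remedy is to inhibit TGFBR1 slightly as well, which affects SMAD1/5 more than SMAD2.

1. Run a time course and fix at the peak, usually near one hour. A signal that has faded naturally can pass for an inhibited one.
2. Make the reference wells with 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542. This is the essential change.
3. Alongside them, plate unstimulated wells and TGF-β wells containing vehicle, either drug singly, or 10 µM SB-431542, which shuts both branches. Verify the LDN-193189 stock with BMP4 wells that contain or lack it.
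4. Image both stains, holding the settings for each constant across wells. Convert normalized intensities to a residual response using (inhibited − unstimulated) / (TGF-β alone − unstimulated).
5. Vary SB-431542 within the mixture. Adopt the lowest concentration that takes phospho-SMAD1/5 down to the unstimulated level with little loss of phospho-SMAD2.
6. Check transcripts in parallel wells. ID1 and ID3 induction should drop steeply while JUNB induction holds. Reduce SB-431542 if JUNB suffers.
7. Where feasible, confirm any phenotype by deleting both SMAD1 and SMAD5, because a partial knockdown can miss a requirement.

Evidence for the size of the leftover signal is qualitative, so measure it on your own plates. The concentrations come from a few mammary lines and need retitrating whenever the line changes. Endothelial cells, which use ACVRL1, require separate validation.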